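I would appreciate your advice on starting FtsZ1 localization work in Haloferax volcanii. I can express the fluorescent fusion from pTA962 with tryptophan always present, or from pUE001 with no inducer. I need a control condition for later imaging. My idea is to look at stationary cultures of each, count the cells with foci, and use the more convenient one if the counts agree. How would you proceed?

Use pUE001, keep it away from tryptophan even in precultures, and give stationary cells 12 to 18 hours in fresh medium before imaging. In strain WR806, the plasmid's trpA restores tryptophan synthesis, and you supplement with 0.45 mM uracil and 0.16 mM thymidine.

Agreement between your counts would mislead you. For FtsZ1:Dendra2Hfx in WR806 after three days in HV-Cab at 42°C, most cells have foci either way. However, the uninduced spots are small, multiple and about an order of magnitude dimmer, and 12 hours of regrowth removes them. With pTA962 in 0.25 mM tryptophan you typically get a single bright focus, and foci linger in around half the cells at 18 hours.

Record how bright, large and numerous the spots are, along with the fraction of cells affected, and keep normal rings in a separate tally. Use unchanging settings that cover both dim and bright spots, with supplemented plasmid-free cells as background. By 18 hours your control will show only faint midcell rings, so choose an exposure that captures them.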